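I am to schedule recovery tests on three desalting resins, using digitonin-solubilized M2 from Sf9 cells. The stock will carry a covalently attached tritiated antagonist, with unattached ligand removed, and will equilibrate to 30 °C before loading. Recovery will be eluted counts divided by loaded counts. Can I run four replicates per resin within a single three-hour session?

I would be treating samples taken over a few early hours as interchangeable. That fails when a slow internal change is still altering the quantity measured, and this receptor has a reputation for it. With [³H]N-methylscopolamine, binding peaks near 20 minutes and then falls, probably as sites shift to lower affinity, so equilibrium work takes about 15 hours. Ligand released during my session would stay on the column and make the later runs look poor.

But weaker affinity can lower occupancy only if the ligand is free to leave and rebind. Mine is covalently attached, and there is no free pool. There is no binding equilibrium to wait for, and a change in affinity cannot release the label.

One session will do. I will run all twelve columns from the same stock, count the loads and eluates, and compare mean recoveries.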